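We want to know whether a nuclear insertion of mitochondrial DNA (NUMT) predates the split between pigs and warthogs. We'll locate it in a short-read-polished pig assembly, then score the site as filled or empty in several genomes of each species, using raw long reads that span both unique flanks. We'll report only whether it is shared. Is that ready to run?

Yes. A polished consensus can probably pick up bases from an abundant similar sequence, and your assembled NUMT may have done so. Apparent overwriting by mitochondrial reads can lift identity from about 90% to 98% and make an insertion look five times too young, which is why identities must be compared across assemblies before they become dates.

That error acts through the interior bases, and your answer never uses them. Changing them can't create or remove an insertion in a raw read.

Score the sites as planned, calling one empty only where the flanks join directly. Consistent sharing places the insertion before the split, while clean empty sites in warthogs suggest a later origin.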